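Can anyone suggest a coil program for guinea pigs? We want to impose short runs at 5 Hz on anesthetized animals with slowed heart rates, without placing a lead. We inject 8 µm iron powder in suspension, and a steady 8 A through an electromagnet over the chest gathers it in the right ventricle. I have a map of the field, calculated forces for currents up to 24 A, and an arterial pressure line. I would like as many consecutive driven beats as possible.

Most people would leave a few amps flowing between pulses to keep the powder in place, then raise the peak to compensate. That retains the powder but can almost eliminate pacing. The likely stimulus is the sudden deformation when loosened particles hit the wall. A clump held against the wall has no run-up, so your calculated forces cannot tell you whether a program will work.

Keep your steady 8 A during injection and for another 30–60 seconds. Then change to square pulses of 16 A for 40 ms, separated by 160 ms at 0 A. Do not shorten the gap to save powder, since that also defeats capture. Use a low-coercivity core and check with a current probe that each pulse decays completely.

Count synchronized pressure beats, because the coil distorts the ECG. In a heart this small, plan for runs lasting seconds, probably ended by washout. The mechanism is inferred and these settings may need adjusting for guinea pigs. If another program never captures, return to brief, zero-baseline pulses without reinjecting. Recovery puts the blame on that program.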